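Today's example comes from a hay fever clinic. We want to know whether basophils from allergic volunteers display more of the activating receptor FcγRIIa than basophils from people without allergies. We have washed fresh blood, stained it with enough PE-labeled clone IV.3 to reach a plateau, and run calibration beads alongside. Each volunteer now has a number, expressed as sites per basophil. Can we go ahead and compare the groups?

Notice the cell type. Basophils carry roughly ten times more FcγRIIb than FcγRIIa, and saturating IV.3 binds both. Your number is approximately IIa + f × IIb, where f is the fraction of IIb bound. If f were just a tenth, you would report about double the truth. Diluting IV.3 undercounts IIa, and subtracting background leaves the extra binding untouched.

So we stain again, covering FcγRIIb in every measurement tube. Keep fresh cells on ice in azide buffer. Add a validated Fc block, such as Human TruStain FcX, which limits Fc-mediated binding but cannot stop this cross-reaction. Then add unlabeled, aglycosylated 2B6, the N297Q variant of an anti-FcγRIIb antibody, at 10 µg/mL for about 15 minutes. Without washing, add saturating IV.3 and your gating antibodies for about 20 minutes. Wash cold, calibrate, and subtract the fluorescence-minus-one background.

Laboratories disagree about this cross-reaction, so test it yourselves. With 2B6, B cells should drop almost to background while monocytes hold steady. If B cells stay positive, raise the 2B6.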